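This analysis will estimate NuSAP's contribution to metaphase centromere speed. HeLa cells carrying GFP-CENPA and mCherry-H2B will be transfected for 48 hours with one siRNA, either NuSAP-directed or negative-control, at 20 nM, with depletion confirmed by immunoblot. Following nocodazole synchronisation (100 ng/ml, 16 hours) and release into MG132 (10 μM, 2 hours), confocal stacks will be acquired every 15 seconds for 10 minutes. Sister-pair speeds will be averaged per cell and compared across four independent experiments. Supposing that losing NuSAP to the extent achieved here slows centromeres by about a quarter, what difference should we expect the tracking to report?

Speeds will be expressed relative to the negative control within each experiment, with the four experiments as the replicates. Both arms share the transfection, nocodazole, MG132 and imaging, so their effects should largely cancel. Metaphase oscillations take roughly a minute or more per cycle, so 15-second sampling will follow them, although it slightly underestimates absolute speed in both arms.

The control does not share the NuSAP siRNA's unintended targets. To move the estimate substantially, however, these would have to include a regulator of kinetochore or microtubule dynamics, suppressed strongly enough to change oscillation. That is possible at 20 nM, and an siRNA-resistant rescue would be the way to exclude it when assigning the effect to NuSAP. But such partial silencing has no predictable direction, and nothing here suggests that it would rival the intended, blot-confirmed depletion, so it does not shift the prediction.

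Tracking should report mean centromere speed about 25% lower in depleted cells, for example roughly 1.5 μm/min if controls move at 2.0 μm/min.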